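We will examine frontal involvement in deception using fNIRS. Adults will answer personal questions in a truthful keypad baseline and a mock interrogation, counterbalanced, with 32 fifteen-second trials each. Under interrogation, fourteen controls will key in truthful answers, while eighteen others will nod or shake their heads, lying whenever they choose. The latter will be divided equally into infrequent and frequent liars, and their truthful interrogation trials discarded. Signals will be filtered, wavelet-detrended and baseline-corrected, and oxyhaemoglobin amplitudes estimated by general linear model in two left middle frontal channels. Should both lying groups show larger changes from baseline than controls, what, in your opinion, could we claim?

Picture the haemoglobin passing beneath your optodes. In a control participant, it flows through scalp and cortex while the head stays still in both sessions. In a liar, it has the same quiet baseline, but during interrogation every answer tips or swings the head. Blood shifts with gravity, muscles tug the scalp, and the optodes press or slide, all within the seconds you are measuring. The cortex is also organising a different movement. Only the liars experience this change, and they would experience it even when telling the truth.

A noisier group or a few extreme trials could produce a difference, but random noise mainly widens uncertainty, and isolated spikes can be identified. Movement accompanying every answer is more serious. Its slower effects share the timing of the haemodynamic response, so they can survive filtering and detrending and be fitted as activation. They can readily match or exceed the small cortical signal expected from lying, and a keypad baseline cannot subtract them.

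Agreement between frequent and infrequent liars offers no reassurance, because both move their heads. Their truthful interrogation trials are your only movement-matched comparison, and you plan to discard them.

You could claim only that the signal changed more under interrogation with head responses and optional lying than with truthful keypad responses. You could not attribute that to deception, or even securely to cortex. Have everyone use the keypad, retain the truthful trials, and compare lies with truths within participants, ideally adding short-separation channels to measure scalp blood flow.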